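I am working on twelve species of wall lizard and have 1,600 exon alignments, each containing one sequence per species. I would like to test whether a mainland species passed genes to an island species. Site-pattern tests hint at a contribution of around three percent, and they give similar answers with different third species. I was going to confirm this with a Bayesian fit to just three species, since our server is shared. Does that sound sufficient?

It is not sufficient, because with single sequences a weak event can gain or lose decisive bpp support depending on the species and other events included. Matching triplets and summary tests can share that fragility.

1. Time a pilot, then start all twelve species on a fixed tree, using random halves of the loci. Allow days per run.
2. Identify major gene flow elsewhere, including between sisters and between ancestors. Fit both directions with `thetamodel = linked-msci`.
3. Test your event in several triplets and in sets of about five containing those lineages.
4. Fit the intermediate and full sets with and without the major events.
5. With a uniform prior on the introgression probability φ, compute B ≈ ε/Posterior(φ<ε) for each direction at ε=0.01 and 0.001. B>100 means support, and B≤0.01 means rejection.
6. Compare φ, intervals and B across all runs.

Claim introgression only if support persists, including with twelve species. Otherwise report it as unresolved. Phased sequences from more individuals, especially island lizards, might help, although that remedy is untested.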